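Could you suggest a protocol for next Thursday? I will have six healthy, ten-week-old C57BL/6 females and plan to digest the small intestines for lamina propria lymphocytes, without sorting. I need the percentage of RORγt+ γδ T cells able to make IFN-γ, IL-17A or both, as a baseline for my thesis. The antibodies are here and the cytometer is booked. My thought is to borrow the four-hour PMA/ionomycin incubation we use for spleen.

Change the stimulation so that the cells see IL-23 for 3 hours before PMA/ionomycin. Small intestinal RORγt+ γδ T cells make negligible IFN-γ with PMA/ionomycin alone, but produce it after this priming. Your spleen protocol would lead you to classify capable cells as making only IL-17, and anti-CD3 alone would do the same.

Here is the plan for Thursday.

1. Isolate the lamina propria lymphocytes, keeping each mouse separate, and resuspend them in supplemented RPMI 1640 with 10% FBS.
2. Add IL-23 at 40 ng/ml and incubate for 3 hours at 37°C. This is the step that matters most.
3. Add PMA at 50 ng/ml, ionomycin at 750 ng/ml and monensin (GolgiStop, 1 μl/ml) to the same wells. Incubate for another 3.5 hours. The timing works, although it is not a proven optimum.
4. Wash, then stain for viability, CD45, CD3, TCRγδ, TCRβ, CD4, CD8 and CD19.
5. Fix and permeabilize with reagents suitable for transcription factors, and stain RORγt, IFN-γ and IL-17A.
6. Gate live single CD45+CD3+TCRγδ+RORγt+ cells, excluding those positive for CD4, CD8, CD19 or TCRβ.
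7. Record the percentages making IFN-γ only, IL-17A only and both. Add the first and last for total IFN-γ producers.

You might be tempted to substitute IL-12, since it is the classic IFN-γ inducer. At 20 ng/ml on this schedule, it reveals fewer producers than IL-23 does. The IFN-γ+IL-17A− frequency is similar with either, so you would mainly lose the double producers you want to count.

IL-23 raises IL-17A and IL-17F too, so call the thesis figure "cytokine capacity after IL-23 and PMA/ionomycin." Move your cytometer booking to allow for 6.5 hours of culture plus staining, and prime all six preparations with IL-23.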